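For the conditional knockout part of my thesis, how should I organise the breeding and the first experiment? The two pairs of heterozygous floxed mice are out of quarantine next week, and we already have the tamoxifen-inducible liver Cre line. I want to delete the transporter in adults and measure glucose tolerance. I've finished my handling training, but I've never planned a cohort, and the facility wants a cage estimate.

Aim for a final cross of flox/flox Cre-positive to flox/flox Cre-negative mice, which gives half inducible knockouts and half littermate controls. Request about 20 cages at peak, starting with four to six, and allow ten to twelve months to your first result.

Intercross your heterozygotes to get flox/flox pups (one in four), and also mate those males to Cre females to get flox/+ Cre-positive pups. Crossing these two types gives your flox/flox Cre-positive breeders (one in four). Each generation takes about three months.

Plan on 10 to 12 mice per genotype per sex, checked by a power calculation. Start four or five trios together for closely matched ages. Those, plus 12 to 15 holding cages, make up your peak.

At eight weeks, give both genotypes tamoxifen, typically 75 mg/kg intraperitoneally for five days, subject to your approved protocol. Wait three to four weeks, because tamoxifen itself affects metabolism. Fast for five to six hours, give 2 g/kg glucose, and measure at 0, 15, 30, 60 and 120 minutes, blind to genotype. Intraperitoneal glucose is simplest, while gavage is better if gut and portal effects matter.

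Use spare mice from the second cross to confirm liver deletion and practise the test. If you find a phenotype, follow up with tamoxifen-treated Cre-only controls.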